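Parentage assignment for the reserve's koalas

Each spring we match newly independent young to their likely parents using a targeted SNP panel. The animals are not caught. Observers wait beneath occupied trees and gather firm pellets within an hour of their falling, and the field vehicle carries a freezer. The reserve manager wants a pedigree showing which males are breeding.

Parentage needs loci called in both parent and offspring. Freezing pellets and shaving them later can lose over half the panel, so wash off the host cells at collection.

1. Prefill wide tubes with 800 µL of CD1, the starting lysis buffer for PowerFecal Pro. The pellet needs room to move.
2. Add one pellet, cap and shake without breaking it. Shaking is essential because soaking helps little. Pilot the time and force, then standardise them.
3. Remove the pellet, which is mostly plant and microbial material.
4. Keep the wash cold and freeze it promptly at −20°C. Transport it frozen and extract within a month, as longer storage is untested.
5. Put the liquid directly into the kit's first step, since it holds the washed cells.
6. Before assigning parents, divide uncalled loci by panel loci for each animal and count how many pass your threshold. A discarded male could be a father.
7. Compare replicate pellets, because wrong calls can exclude true parents.

Evidence is limited to fresh koala pellets, humid conditions and this kit, so pilot any departure.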